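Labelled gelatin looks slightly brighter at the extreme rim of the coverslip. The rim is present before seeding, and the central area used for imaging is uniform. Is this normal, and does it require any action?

Yes, that's normal, and it needs no action. The gelatin solution forms a meniscus at the edge of the coverslip during coating, and slight evaporation there leaves a little more labelled protein behind. Because the rim is there before seeding, it isn't something your cells have done, and a uniform centre is what matters for the assay.

Go ahead and seed as planned. Take your images, and any background readings, from the central area, staying a millimetre or two inside the rim on every coverslip so that the brighter band doesn't affect your threshold. Set the exposure on that central area too.

You would only need to adjust the coating if the bright band began to extend into your imaging area in a later batch. That usually means the drop has started to dry, and coating in a covered dish with a damp tissue prevents it.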